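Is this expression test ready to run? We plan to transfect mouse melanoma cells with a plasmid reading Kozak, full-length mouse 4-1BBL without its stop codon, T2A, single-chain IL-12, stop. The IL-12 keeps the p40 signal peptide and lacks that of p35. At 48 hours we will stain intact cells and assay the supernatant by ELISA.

People often worry about unequal production of the IL-12 subunits, but your single chain fixes them at one to one.

What made me read twice was a membrane protein sharing a reading frame with a secreted one. An exported product can compromise a type II protein translated after it, possibly by committing the ribosome to the ER channel in a way that disturbs insertion. With IL-12 ahead of 4-1BBL, surface ligand all but disappears while the ELISA looks healthy.

That requires the secreted protein to be upstream, however, and yours is downstream. Ligand first is the supported arrangement for this pair with T2A in melanoma cells, giving about as many positive cells as separate plasmids despite the remnant on the ligand's C-terminus. Run it as written, with both readouts at 48 hours.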